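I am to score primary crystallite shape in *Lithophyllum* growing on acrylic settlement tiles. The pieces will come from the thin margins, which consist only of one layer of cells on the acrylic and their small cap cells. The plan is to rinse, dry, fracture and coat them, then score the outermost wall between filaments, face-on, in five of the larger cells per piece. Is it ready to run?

I would be taking whichever cells are easiest to image. That can bias a description when the most plentiful tissue displays a trait badly. In a mature crust it would land me in the perithallus, where crystallites can look granular despite regular rhomboids elsewhere, perhaps through recrystallization.

For that to happen, though, there has to be a perithallus, and these margins have none. The larger cells sit directly on the substrate, so they are primary hypothallus, just the tissue I would seek out in a thick specimen.

Not every lab finds clear plates there, but checking that my five cells agree is already part of the job. I will run the plan unchanged and enter the scores as hypothallial.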